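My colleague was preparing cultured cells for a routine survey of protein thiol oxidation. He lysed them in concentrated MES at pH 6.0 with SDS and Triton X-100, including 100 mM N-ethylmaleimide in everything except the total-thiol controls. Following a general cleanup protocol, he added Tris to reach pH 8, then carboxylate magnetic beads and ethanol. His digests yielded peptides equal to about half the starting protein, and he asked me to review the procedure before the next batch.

My main recommendation was to drop the Tris addition. He considered it essential, reasoning that SDS-coated proteins would already be repelled by the beads and that departing from the recommended pH would leave most of them dissolved. Yet SP3, as this cleanup is called, generally captures about 90% or more directly from his lysis buffer, and it tolerates the N-ethylmaleimide. Charge and native solubility say little about how denatured protein behaves in ethanol. Meanwhile, the higher pH made any unblocked thiols more prone to oxidation.

The revised procedure starts with 200 µg of protein in 200 µl of sheared lysate, still at pH 6.0. It receives 40 µl of beads at 50 µg/µl and then 400 µl of absolute ethanol, with five minutes of mixing after each. Two minutes of magnetic separation and two 80% ethanol washes follow.

His peptide yield was ordinary, because that figure also includes washing, digestion and elution losses. To judge binding itself, he should divide the protein mass in the first supernatant by the input, using matrix-matched standards. I promised him no gain in capture, since mild acidity is known only to be compatible with binding.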